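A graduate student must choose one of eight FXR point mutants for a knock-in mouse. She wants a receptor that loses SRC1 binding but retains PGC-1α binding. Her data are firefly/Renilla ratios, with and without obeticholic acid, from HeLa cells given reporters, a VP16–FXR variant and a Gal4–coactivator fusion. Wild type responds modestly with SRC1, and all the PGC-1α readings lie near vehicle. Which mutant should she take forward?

The choice requires an assay that can distinguish retained binding from lost binding. As a simple model, write normalized light as B + kC, where B is background and C is the amount of FXR–coactivator complex. Then:

Fold change = (B + kC with ligand) / (B + kC with vehicle).

Gal4 places the coactivator on DNA, but C can also depend on FXR pairing with RXR. If too little RXR is available, background dominates both terms, and functional and defective receptors alike approach 1. This mechanism is unproven, but her flat wild-type control already makes the PGC-1α results uninformative.

She should therefore titrate unfused RXRα plasmid around 5 ng per well in 96-well format, including zero and keeping total DNA equal. Using wild type with vehicle, a strong agonist and a weak one, she should find the lowest dose that reliably reveals both interactions.

She can then retest every mutant at that dose, inspecting baselines as well as ratios. A suitable candidate loses SRC1 induction, keeps PGC-1α induction and still dimerizes in a separate Gal4–RXR plus VP16–FXR test.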